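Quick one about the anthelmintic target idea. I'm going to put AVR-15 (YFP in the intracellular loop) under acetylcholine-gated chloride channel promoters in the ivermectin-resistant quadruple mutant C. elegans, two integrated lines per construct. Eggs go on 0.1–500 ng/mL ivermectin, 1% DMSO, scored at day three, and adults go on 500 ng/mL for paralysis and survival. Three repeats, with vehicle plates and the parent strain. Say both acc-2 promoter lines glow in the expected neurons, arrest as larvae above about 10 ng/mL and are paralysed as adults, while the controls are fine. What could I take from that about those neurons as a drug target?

I'm asking what separates these worms from their controls, apart from an ivermectin-gated chloride channel in the acc-2 neurons. They also carry an integrated array, which could disrupt a gene, burden the neurons or weaken the animal. But the vehicle plates share that array and the DMSO, while the parent shares the resistance mutations and the drug. An insertion could still increase drug uptake, which neither control would cancel. It would have to shift sensitivity roughly fiftyfold or more, from tolerating 500 ng/mL to arresting near 10, and do so in two independent lines. I find that very unlikely.

Both lines do share the promoter, so faint expression elsewhere would not cancel between them. The pharynx would matter most, since inhibiting it starves larvae. Yet the fluorescence is where it should be, and adult paralysis fits an effect on motor circuits better than simple feeding failure does. Hidden expression would have to account for both phenotypes, so I favour the visible neurons.

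Then I compare this engineered channel with the eventual target. AVR-15 from an array may be more abundant than native ACC-2, and ivermectin holds it open for a long time. That could change the required dose considerably, so I wouldn't carry 10 ng/mL over to another drug. It doesn't undermine the test of whether these cells are vulnerable.

I would take the result as good evidence that sustained chloride conductance in acc-2-expressing neurons, presumably silencing them, is sufficient to arrest larvae and paralyse adults. The tagged channel evidently works, and those neurons are a credible site of anthelmintic action, even in this ivermectin-resistant background. That justifies screening for agonists or positive modulators of ACC-2-containing channels. I would claim adult killing only if the survival counts show it, and the next questions are whether native channels can pass enough current and whether parasites express them in equivalent neurons.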